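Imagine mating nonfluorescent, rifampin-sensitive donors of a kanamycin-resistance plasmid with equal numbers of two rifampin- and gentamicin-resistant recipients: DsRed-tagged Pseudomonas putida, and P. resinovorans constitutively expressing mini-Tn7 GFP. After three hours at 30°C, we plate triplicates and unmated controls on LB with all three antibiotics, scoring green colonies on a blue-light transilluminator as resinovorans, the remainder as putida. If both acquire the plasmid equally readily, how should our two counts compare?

We should get about the same number of green and non-green colonies, with each making up roughly half of the total.

The recipients start in equal numbers and share the same donors for the same three hours. On the plates, rifampin stops the donors, while kanamycin stops recipients that did not acquire the plasmid. Both recipients resist rifampin and gentamicin, so transconjugants of either species can grow. Spontaneous resistant mutants should be rare, and our unmated controls will show whether they contribute anything. Both species grow well at 30°C, and a short mating leaves little time for a modest growth difference to open a large gap.

We might wonder whether P. putida could be scored as green, since it can make the fluorescent siderophore pyoverdine. For that to skew our counts, its colonies would have to rival those expressing GFP. However, pyoverdine is made mainly under iron limitation, and LB supplies enough iron to keep production low. It is also excited best near 400 nm, whereas a blue transilluminator emits around 470 nm, which suits GFP. Any DsRed signal we see through the amber filter will make the putida colonies look orange or red, helping us to tell them apart.

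Scoring the remainder as putida is also sound. The mini-Tn7 insertion is stable in the chromosome and its GFP is expressed constitutively, so resinovorans colonies should be consistently green, and we do not need DsRed to have matured to count the others.

We therefore expect a ratio near 1:1 across the triplicates, with ordinary sampling scatter. On a plate of 200 colonies, that means about 100 of each, and a split such as 90 to 110 would be entirely consistent with equal acquisition.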